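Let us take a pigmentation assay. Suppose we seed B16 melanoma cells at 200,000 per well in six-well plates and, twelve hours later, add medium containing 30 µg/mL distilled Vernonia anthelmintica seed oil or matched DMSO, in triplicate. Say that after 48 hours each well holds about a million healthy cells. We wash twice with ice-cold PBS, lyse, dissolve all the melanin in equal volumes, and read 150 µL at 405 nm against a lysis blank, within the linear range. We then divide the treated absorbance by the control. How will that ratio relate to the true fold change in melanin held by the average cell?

Absorbance at 405 nm, within the linear range and with equal extraction volumes, is proportional to the total melanin recovered from a well. That total is the number of cells multiplied by the mean melanin per cell. The treated-to-control ratio is therefore the per-cell fold change multiplied by the ratio of cell numbers.

The first possible problem is that the result is not normalised to cell count or protein. An oil that slowed growth or killed cells would make the ratio understate pigment per cell. Here, however, treated and control wells both finish with about a million healthy cells, so the cell-number factor is close to one. A residual difference of 10% would shift the ratio by about 10%, which matters only for a very small effect.

The second is absorbance from something other than melanin. Phenol red, serum and free oil are largely removed by the two washes. Even a 2 mL dose contains only about 60 µg of oil, and the fraction retained would need to be intensely coloured to compete with the pigment. Other cell material can add a small background that a lysis blank does not remove, pulling the ratio slightly towards one, but this should be minor in a clear extract of pigmented B16 cells.

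B16 cells also release melanin into the medium, which is discarded. That would matter for an estimate of total synthesis, but the quantity sought is melanin held by the cells, so excluding it is appropriate.

The ratio should thus closely approximate the true fold change in melanin held by the average cell. A ratio of 1.5, for example, would mean about 50% more melanin per cell, and dividing by cell number would leave it essentially unchanged.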